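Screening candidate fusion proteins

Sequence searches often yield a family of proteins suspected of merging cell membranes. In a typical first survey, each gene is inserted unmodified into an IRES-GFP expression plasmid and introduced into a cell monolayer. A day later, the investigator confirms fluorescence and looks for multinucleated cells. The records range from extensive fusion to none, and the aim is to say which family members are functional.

Clear syncytia above background establish that a protein can fuse cells. Their absence is harder to interpret, because a downstream IRES-GFP cassette can make a weak fusogen appear inactive without changing its sequence. Fluorescence offers no assurance, as the reporter is translated independently of the candidate. Neither the cause of this effect nor its frequency across protein families is known, so it must be checked in each case.

Base activity calls on untagged, monocistronic constructs, in which the candidate is the transcript's only open reading frame. Move every negative into this format, using a common backbone, and move the positives too if they are to be ranked. Follow transfection with a GFP plasmid in separate wells. Include empty vector and a known fusogen in a readily transfected line such as 293T, and identify syncytia by staining nuclei and F-actin.

Do this before adding an epitope tag to the reporter construct, since tags can also weaken or mislocalize a protein. When the formats reproducibly disagree, describe the candidate as fusogenic with construct-dependent detection.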